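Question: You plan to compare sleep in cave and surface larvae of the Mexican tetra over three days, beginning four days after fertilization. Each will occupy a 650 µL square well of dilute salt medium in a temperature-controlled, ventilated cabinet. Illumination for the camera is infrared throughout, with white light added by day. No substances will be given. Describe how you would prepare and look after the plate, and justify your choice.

Model answer: Losing sight of the fish at night is no concern, because the camera has its own infrared illumination.

The difficulty lies in holding a small volume for days in moving air. An exposed solution loses water and keeps its salts. If a fraction f evaporates, concentration rises by a factor of 1/(1 − f), and topping up exchanges a steady rise for repeated rises and sharp falls.

Such fluctuations are the probable, but untested, reason why zebrafish larvae reportedly behave more weakly in refilled plates. The tetras would experience them too. Their response is uncertain, but if one population became more subdued, sensitivity to its housing could be mistaken for an evolved difference in sleep.

The method to borrow is sealing with optical adhesive film, which zebrafish tolerate from days 4 to 7 despite the apparent risk of running short of oxygen. Tetras may have different needs, so pilot it in both populations against open siblings given water daily. Fill to the rim, dry the rims, press qPCR film around each well, and calibrate tracking through it. Exclude wells with trapped bubbles, which can corrupt tracking, and count them to decide how many spare larvae to load. Adopt sealing only if both populations remain healthy and active through the final day, and then leave every experimental plate closed throughout.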